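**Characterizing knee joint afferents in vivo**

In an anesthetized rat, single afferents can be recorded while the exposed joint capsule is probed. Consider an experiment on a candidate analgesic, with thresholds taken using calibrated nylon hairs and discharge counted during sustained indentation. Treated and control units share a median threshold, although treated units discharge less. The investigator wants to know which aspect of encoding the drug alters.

Matching medians cannot establish that threshold was spared. Successive hairs roughly double in force, so substantially different thresholds can receive the same score. Before calling the effect purely suprathreshold, drive a feedback-controlled probe into the receptive field with continuously rising force, and read the force at the first evoked spike. Keep tip and rate constant across groups. Threshold counts as preserved only when the confidence interval for the group difference excludes a meaningful shift. Support for the ramp's greater sensitivity is indirect, and testing each unit both ways provides a check.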